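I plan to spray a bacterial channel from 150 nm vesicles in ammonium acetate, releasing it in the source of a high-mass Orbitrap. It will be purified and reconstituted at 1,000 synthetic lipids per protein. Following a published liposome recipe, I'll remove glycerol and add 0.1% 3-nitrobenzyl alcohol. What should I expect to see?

You are borrowing an additive's strength from someone else's sample, and that can mislead when the two samples give it different amounts of work. Cell-derived vesicles, for instance, carry only 30 to 50 lipids per protein, which is probably why mild supercharging with 5% glycerol suffices for them. They are also crowded enough to aggregate, so they benefit from its stabilizing effect.

Your vesicles, however, have 1,000 lipids per protein, and are just the lipid-rich material on which the stronger agents work. Expect a charge-state series from the released channel, possibly with some lipids still bound. The supercharger already matches your membrane, so remove the glycerol, add 0.1% 3-nitrobenzyl alcohol and spray as planned.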